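Rescuing failed tuf PCRs from phytoplasma-infected beets

When typing 'Candidatus Phytoplasma solani' in CTAB extracts of beet taproots, you would expect a stamp-positive sample to amplify in the standard nested tuf PCR, Tuf1f/Tuf1r followed by fTufAy/rTufAy. Instead, this assay gives no band or a very weak one in nearly half of infected sugar beets, and it can miss an entire batch of infected red beets. Most of these same extracts amplify for vmp1, so a failed tuf reaction does not mean that the plant is uninfected or the DNA unusable.

Rerun every weak or negative sample with the semi-nested system, using fusAF1/tufBR1 in the first round and fusAF2/tufBR1 in the second. This recovers about nine in ten sugar beet failures, raising coverage from a little over half to nearly all samples, and it rescues red beets too. Order both primer systems at the outset.

Why the standard assay fails is unknown, so don't take a successful rescue as evidence of primer mismatch. How much of the gain comes from the different primers, rather than from a second attempt, isn't established.

To type products from either system, digest them with HpaII and TaiI in separate reactions and resolve them on 8% polyacrylamide beside tuf-a, tuf-b and tuf-d references. This distinguishes those three types, but not tuf-b1 from tuf-b2. Be sure to allow for tuf-d, which occurs with the STOL stamp genotype and can account for about three quarters of typed sugar beets. Sequencing identifies tuf-b2 among tuf-b samples whose stamp genotype falls in the tuf-a cluster. Trim fusAF2/tufBR1 sequences to the fTufAy/rTufAy region before aligning them.

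Expect a few percent of sugar beets to fail both systems, and to fail vmp1 as well. Keep these as partial genotypes, and reconfirm any new stamp sequence that has no second locus to accompany it.

The failures and the rescue are known from beet taproots in the Pannonian Plain. Rates may differ in other laboratories, regions, hosts, tissues or insect vectors, but don't assume that the standard assay is reliable there. The same rescue is the place to start if it fails. A clear band from the standard assay is still suitable for typing, and the semi-nested system's performance as the only assay isn't established.

When a stamp-positive beet gives a weak or absent tuf band, run fusAF1/tufBR1 and then fusAF2/tufBR1 before recording it as untypeable.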